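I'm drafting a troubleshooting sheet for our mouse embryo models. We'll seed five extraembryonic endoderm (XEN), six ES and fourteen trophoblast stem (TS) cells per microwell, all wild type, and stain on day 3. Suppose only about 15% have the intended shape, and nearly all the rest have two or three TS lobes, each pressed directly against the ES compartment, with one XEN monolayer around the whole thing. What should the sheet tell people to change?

Tell them to keep the XEN dose and work on how ES and TS sort.

XEN numbers become a concern when a surplus encloses the ES cluster and separates it from TS. Results on that differ between labs, so the sheet should include a look at the ES–TS boundary. Your scenario already settles it: every lobe touches ES, and the coat surrounds both tissues. Reducing XEN would address a fault these structures don't have.

About one correct structure in seven is ordinary for wild-type cells, mostly because ES or TS ends up in several compartments. I would give these instructions:

1. Continue with five XEN, six ES and fourteen TS cells per microwell.
2. Count the Oct4-positive ES and Tfap2c-positive TS compartments within each Gata4-positive coat.
3. For a higher yield, overexpress E-cadherin in ES and P-cadherin in TS, leaving XEN wild type. This can nearly triple the proportion that form correctly.

If the project requires unmodified cells, keep the recipe and seed about seven microwells for every structure needed.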